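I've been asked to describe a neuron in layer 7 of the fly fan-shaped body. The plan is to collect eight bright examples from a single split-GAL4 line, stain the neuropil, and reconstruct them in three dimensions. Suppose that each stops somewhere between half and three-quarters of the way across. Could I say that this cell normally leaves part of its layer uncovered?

What would those eight have in common besides cell type? Each would have lived with the same labelling machinery inside it. If the means of detection affects the thing detected, I never see an undisturbed example. RNA beacons come to mind: they light up transcripts in live cells, yet can increase their abundance, probably by protecting them from decay.

My equivalent is the driver, though beacons can't tell me which way it would push. I know separately that a split-GAL4 line can apparently truncate arbors, with toxicity an untested explanation. I could be describing a gap that normal flies lack, and scattered endpoints would add to my suspicion.

So eight bright cells wouldn't justify "normally". I'll compare the line's known cell types with their counterparts elsewhere, including those in brains rejected for multiple labelling. Then I'll find my neuron through different hemidrivers, with the same reporter, matching it by soma, tract and other arbors. Unless the gap appears there too, I won't model it as normal anatomy.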